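An RNA sequencing analyst naturally assumes that doubling a sample's total reads doubles every gene's count. Many genes behave otherwise, so dividing by the total leaves trends that can make unrelated genes appear linked.

A skin researcher likewise assumes that the shaded face of an ultraviolet-treated mouse ear stays unchanged. Its deep pigment actually falls, for unknown reasons, exaggerating the exposed face's gain. Both rely on an untested reference.

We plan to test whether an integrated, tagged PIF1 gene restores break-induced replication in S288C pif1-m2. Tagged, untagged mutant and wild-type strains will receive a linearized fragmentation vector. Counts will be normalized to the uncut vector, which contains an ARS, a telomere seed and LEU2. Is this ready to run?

Match the parts:

- Total reads and shaded skin correspond to circle colonies.
- Gene counts and exposed skin correspond to linear-vector colonies.
- Sequencing depth corresponds to competence, which we want to correct for, and irradiation to Pif1 status, which also moves the reference.

If working Pif1 raises both colony counts, a real rescue could cancel out, and a good construct would be discarded.

The plan needs changing. A seed-bearing circle can yield no pif1-m2 transformants despite requiring no repair, probably because Pif1 acts on telomeric DNA. Substitute a LEU2 CEN/ARS plasmid without telomeric sequence. Transform each preparation separately with 100 ng of this and of linear vector, and correct for dilution. Use it in all three strains, including wild type, since efficiencies shift with the control chosen.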